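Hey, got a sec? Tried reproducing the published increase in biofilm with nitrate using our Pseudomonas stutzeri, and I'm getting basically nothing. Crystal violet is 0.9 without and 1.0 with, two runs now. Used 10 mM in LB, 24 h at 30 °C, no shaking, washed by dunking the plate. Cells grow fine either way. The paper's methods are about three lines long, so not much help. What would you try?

My best bet is that LB at a single 24 h endpoint is hiding the effect. I'd run one comparison of LB and a defined medium, with 0, 10 and 30 mM nitrate, harvesting separate plates at 8, 16, 24 and 48 h. Use four to six wells each, include sterile blanks and read OD600 before washing.

These are the causes I'd consider, in order:

1. You may be missing the peak. P. stutzeri can exhaust 10 mM nitrate well before 24 h, and the biofilm may then disperse. Check supernatants with nitrate/nitrite strips. If both are gone, harvest earlier or use more nitrate. If nitrite accumulates and growth suffers, use less.
2. LB may support plenty of attachment regardless. Try minimal salts with 20 mM succinate, keeping ammonium in so nitrate isn't also the only nitrogen source. Give controls matching NaCl or KCl.
3. Oxygen may differ from the paper's setup. Standing cultures become oxygen-limited, but a waterline ring stays aerated and can dominate the stain, hiding any increase on the bottom. Before dissolving the dye, photograph wells from the side and below, and compare the bottoms with and without nitrate. If those look alike under a heavy ring, or nitrate remains unused, try deeper fills or an anaerobic jar. Without oxygen, the nitrate-free control will barely grow, so compare nitrate doses there.
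4. Dunking may strip off the extra biomass, especially if nitrogen bubbles have loosened it. Look for pellicles and flakes beforehand, and wash a duplicate set gently by pipette. If that reveals a difference, keep the gentler wash.

It's also worth diluting your dissolved stain fourfold and rereading, although 1.0 is within range on most readers. Compare crystal violet both raw and relative to growth, since nitrate may simply give you more cells.

Meanwhile, email the authors for their medium, plate type, fill volume and strain. P. stutzeri isolates vary a lot, so if yours consumes nitrate but stays flat throughout, test theirs alongside it. If only theirs responds, you have a real strain difference and can stop troubleshooting.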